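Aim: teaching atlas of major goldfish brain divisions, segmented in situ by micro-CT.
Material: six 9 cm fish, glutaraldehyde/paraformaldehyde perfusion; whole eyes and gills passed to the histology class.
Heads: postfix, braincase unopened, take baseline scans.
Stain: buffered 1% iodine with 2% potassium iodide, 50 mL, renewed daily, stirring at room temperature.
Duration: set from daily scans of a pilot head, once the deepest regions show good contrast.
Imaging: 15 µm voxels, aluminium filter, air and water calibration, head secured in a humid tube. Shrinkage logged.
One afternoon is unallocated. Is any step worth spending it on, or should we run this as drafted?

The iodine starts in 50 mL of solution, held there by potassium iodide, and has to end up in the middle of a small brain. Along the way, skin and muscle will take up a good deal of it. Could they exhaust the bath? That might happen with a single filling, but daily renewal replaces what is bound or lost as vapor, and stirring prevents a depleted layer from forming around the head.

Next comes the unopened braincase. Bone slows diffusion, which makes cutting a window a tempting use of the afternoon. However, these are 9 cm fish, and removing the whole eyes and gills has already exposed the orbits and the region beneath the skull, shortening the route to the nerve openings. Any remaining delay will show in the pilot, whose endpoint is contrast in the deepest regions. Drilling would risk damaging the anatomy the atlas is meant to show, mainly to save some unattended soaking.

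Once inside, iodine can also stain the fatty tissue around the brain. Might that obscure the outline? It could soften some boundaries, but the telencephalon, tectum, cerebellum and vagal lobes are large, distinctively shaped and many voxels across at 15 µm. The baseline scans help distinguish bone from stained soft tissue.

Prolonged staining can shrink the brain, particularly if the solution acidifies. Here the tissue is well fixed, the stain is buffered, exposure is limited by the pilot, and shrinkage is logged. Some will probably remain, but modest contraction does not change the identity or arrangement of the major divisions.

Finally, the iodine must stay in place while it is turned into gray values. A humid tube limits drying without providing a bath for stain to leach into, securing the head limits movement, and the filter reduces beam hardening. Small differences in uptake among the six fish matter little, since the product is a set of anatomical labels.

None of these steps leaves a gap worth the spare afternoon. Run the protocol as drafted.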